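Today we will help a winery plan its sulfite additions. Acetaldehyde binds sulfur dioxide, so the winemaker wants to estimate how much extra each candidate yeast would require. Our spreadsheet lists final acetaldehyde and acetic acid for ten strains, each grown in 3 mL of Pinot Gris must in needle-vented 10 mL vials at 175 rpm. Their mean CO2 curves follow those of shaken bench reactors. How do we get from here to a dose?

A direct conversion would probably overstate the sulfite needed. Swirling so little must raises acetaldehyde and acetic acid way past cellar values, however well the gas curves follow the reactors. So we ferment again, with 5 mL per vial and no motion, and calculate from those wines. Among the conditions examined, that gives the tightest replicates. Why not swirl 5 mL? Agreement still suffers, and acetic acid now tends to drop. This pattern has not held in every laboratory, so run the conditions side by side yourselves, checking variability and whether acetaldehyde lands near 20–80 mg/L.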